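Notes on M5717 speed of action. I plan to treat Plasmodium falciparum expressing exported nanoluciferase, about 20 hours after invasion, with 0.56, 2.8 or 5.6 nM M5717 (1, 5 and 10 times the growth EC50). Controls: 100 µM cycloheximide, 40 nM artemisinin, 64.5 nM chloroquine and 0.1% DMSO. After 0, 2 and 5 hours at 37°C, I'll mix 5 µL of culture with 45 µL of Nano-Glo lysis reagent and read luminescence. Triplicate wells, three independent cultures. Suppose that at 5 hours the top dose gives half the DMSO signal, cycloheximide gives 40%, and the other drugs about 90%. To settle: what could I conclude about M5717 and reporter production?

I could conclude that M5717 suppresses reporter production within 5 hours, with 5.6 nM having nearly the effect of cycloheximide. Its signal is 50% below DMSO, against 60% for cycloheximide and only 10% for artemisinin and chloroquine at these doses. This fits its action on elongation factor 2 in protein synthesis.

Could drug carried into the assay be dimming the enzyme itself? The tenfold dilution leaves at most 0.56 nM, so M5717 would have to be a subnanomolar inhibitor of an unrelated luciferase, in the presence of abundant substrate. Incidental luciferase inhibition usually takes concentrations around a thousand times higher or more. The zero-hour wells also contain the same carryover and would reveal any immediate dimming. This is not a credible explanation for a halved signal.

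Reporter made before treatment still gives light, so half the signal does not mean that synthesis continues at half its normal rate. Taking cycloheximide as a complete block, the top dose achieves roughly five-sixths of the maximum reduction over these 5 hours.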